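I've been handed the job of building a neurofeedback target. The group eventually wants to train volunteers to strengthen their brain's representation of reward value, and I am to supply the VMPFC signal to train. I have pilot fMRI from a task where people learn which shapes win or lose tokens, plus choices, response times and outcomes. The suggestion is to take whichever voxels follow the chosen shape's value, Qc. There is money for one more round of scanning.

What would we actually be training? Confidence grows with Qc, and VMPFC tracks it too, so those voxels might reflect feeling sure. The pilot never measured that, and neither accuracy nor speed can stand in. I need the new scans to set trialwise confidence against Qc.

I'll display the shapes for 1.5–3.5 seconds and reveal the button mapping after a jittered delay, keeping evaluation apart from movement. Every choice gets a 50–100% rating before feedback, with a random, logged cursor start. To encourage honesty, I'll sample trials and draw r between 50% and 100%. Ratings at or above r earn a bonus if the choice was correct, and lower ratings earn it with probability r.

Qc deserves a fair chance, so I'll compare plain Q-learning with versions using context-relative outcomes and separate rates for confirming and disconfirming feedback. The winner must reproduce the learning curves.

My GLM needs cue, response, rating and feedback events, the last three modulated by side, cursor displacement and prediction error. First I'll look for the conventional effect, modulating the cue by Qc, unchosen value (Qu) and any context value.

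Then comes the deciding model, with Qc and confidence together on one pooled cue regressor and serial orthogonalisation off. I'll z-score both within person and run so the coefficients are comparable. Doing that within conditions would discard the gain–loss confidence difference. In an independent VMPFC mask, I'll test each against zero and run a paired t-test between them.

Afterwards I'll inspect their correlation, since overlap blurs both estimates, refit with separate cues per condition, and see whether activity follows |Qc − Qu| and the previous rating, which also predict confidence.

I'll offer this as a value target only if Qc survives. Otherwise I'll call it unvalidated, since value could still be present and poorly modelled. Either way, I must warn the group that the result may not transfer to training sessions without ratings.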